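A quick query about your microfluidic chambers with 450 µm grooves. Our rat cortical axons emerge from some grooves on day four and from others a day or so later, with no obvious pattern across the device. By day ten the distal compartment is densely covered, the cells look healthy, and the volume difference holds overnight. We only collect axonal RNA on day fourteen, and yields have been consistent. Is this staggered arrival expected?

Yes, that's expected. Neurons sit at different distances from the groove entrances, and their axons start growing at different times and find the openings partly by chance. A spread of a day or two across 450 µm grooves is normal, and first arrival on day four is typical for rat cortical cultures.

Dense coverage by day ten shows that the axons are crossing well, and a volume difference that holds overnight indicates a good seal. By day fourteen, that small head start is unlikely to matter in RNA pooled from the whole compartment, as your consistent yields suggest. You can keep your plating and collection schedule as it is.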